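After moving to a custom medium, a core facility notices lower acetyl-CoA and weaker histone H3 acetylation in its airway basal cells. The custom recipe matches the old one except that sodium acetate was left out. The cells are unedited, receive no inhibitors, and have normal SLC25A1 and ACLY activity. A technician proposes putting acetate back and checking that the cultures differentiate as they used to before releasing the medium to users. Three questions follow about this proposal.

**Question 1. When is acetate an unreliable way to correct an acetyl-CoA shortage, and is this such a case?**

It is unreliable when it must stand in for acetyl-CoA normally made from exported citrate. In airway basal cells lacking that export, extra ACSS2 with acetate can reduce ciliation further even though total acetyl-CoA rises. Distinct pools are a likely but unproven explanation. Here, citrate export and cleavage work normally, and acetate is the only thing that was removed. Returning it restores the original supply, so the technician's proposal is right.

**Question 2. How should the technician carry it out?**

First, look up the sodium acetate concentration in the old recipe and add that amount to the custom medium from a sterile stock. Check that pH and osmolality match. Next, divide cells from the same donor and passage among old medium, custom medium and custom medium with acetate. Keep seeding density and feeding schedule identical, and repeat with independent donors. Measure acetyl-CoA per cell and acetylated H3 relative to total H3 at the time point where the drop was noticed. Finally, take sister cultures to the air-liquid interface and score ciliated and goblet cells at about three weeks. There is no reason to introduce a citrate transporter or extra ACSS2, because the cells have lost no carrier or enzyme.

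**Question 3. How should the outcome be read?**

It can be taken at face value. If the supplemented cultures match those in the old medium while the unsupplemented ones stay low, the omission explains the change. The facility can correct the recipe and release it once differentiation meets its usual standard. If they do not recover, the two media are now the same on paper, so the next things to examine are preparation errors, ingredient lots and storage.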